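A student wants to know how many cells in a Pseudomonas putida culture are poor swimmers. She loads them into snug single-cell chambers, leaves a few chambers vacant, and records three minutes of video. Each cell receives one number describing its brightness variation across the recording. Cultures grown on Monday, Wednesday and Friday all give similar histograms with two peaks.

**Most people would first report the lower peak's area. Why might that mislead?**
Confined swimmers can enter and leave long sluggish spells, so that peak can include capable cells.

**Doesn't the agreement between days settle it?**
No. The chambers introduce the same bias daily.

**What should she calculate?**
She should divide the standard deviation in sliding five-second windows by a vacant chamber's, then split the pooled values where two fitted Gaussians cross. Only cells almost always below that boundary count as slow over those three minutes. The overall share of low windows measures time spent slow.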